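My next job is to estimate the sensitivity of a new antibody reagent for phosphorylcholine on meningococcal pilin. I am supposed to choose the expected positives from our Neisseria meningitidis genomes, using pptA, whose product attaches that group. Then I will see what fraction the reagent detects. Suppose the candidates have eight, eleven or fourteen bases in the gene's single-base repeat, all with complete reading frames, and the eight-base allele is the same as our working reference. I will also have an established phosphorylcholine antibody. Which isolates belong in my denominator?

Ordinarily I would accept every in-frame isolate as a positive, but that would blame the reagent for missing something that some isolates lack. In N. meningitidis, PptA adds phosphorylcholine at eight bases and none detectable at eleven. Each eleven-base isolate would look like a false negative and pull my sensitivity down. I will mark those OFF and remove them from the positive panel.

The eight-base allele is ON, although I still need pilin to be present, because it can switch off separately.

I have no grounds yet for putting fourteen on either side. I will test a few independent isolates with the established antibody, using denatured protein so that pilin sugars do not weaken the signal. I will include active and frameshifted controls, probe for pilin and resequence each assayed culture's repeat. If the controls behave, consistent signal earns fourteen an ON call, while consistent absence with pilin present makes those isolates OFF. Mixed results keep it unresolved and send me to the other pathway genes.

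My denominator will contain only ON isolates that make pilin.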